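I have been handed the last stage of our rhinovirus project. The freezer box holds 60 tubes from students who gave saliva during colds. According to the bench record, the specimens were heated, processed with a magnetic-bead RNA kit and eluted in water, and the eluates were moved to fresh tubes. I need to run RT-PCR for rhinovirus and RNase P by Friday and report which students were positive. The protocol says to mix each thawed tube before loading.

Heated saliva and a mixing step make me pause for a moment. When saliva goes directly into RT-PCR, stirring up its particulates can raise Ct values and turn positives into negatives. For that material I would allow at least five minutes of settling and take only the upper liquid. I would also compare both handlings on spiked salivas, since laboratories have had mixed results.

But the record says these went through bead extraction. The washes removed the saliva debris, and the eluates were then taken off the beads. I have dissolved RNA in water, with no sediment to resuspend, so a settling step has no purpose. Freezing can leave the concentration uneven within a tube, which is a good reason to mix.

I will follow the protocol as written. I will thaw the tubes on ice, mix gently, spin down the droplets and load duplicate wells. Each plate gets a positive control, a no-template control and the extraction blank. If those behave, I will call results against our validated cutoff and repeat any discordant pairs.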